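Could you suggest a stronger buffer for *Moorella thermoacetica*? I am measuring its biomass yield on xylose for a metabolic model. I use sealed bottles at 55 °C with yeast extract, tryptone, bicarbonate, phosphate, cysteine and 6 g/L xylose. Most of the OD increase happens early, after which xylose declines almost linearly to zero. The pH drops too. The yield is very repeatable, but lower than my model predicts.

Test for a missing trace metal before changing the buffer. A growing population should consume xylose ever faster. Yours keeps a constant pace while adding few cells, and your recipe leaves an acetogen dependent on whatever metals the ingredients happen to contain. Your repeatable yield may simply measure that supply.

First, inoculate bottles with and without 20 µM iron(II) from a single preculture. Use 5.6 mg/L iron(II) sulfate heptahydrate, and include equimolar iron(II) chloride separately to exclude a sulfate effect. Add a xylose-free control, avoiding carryover, to reveal growth on the complex ingredients.

Next, sample xylose and OD frequently. These are better guides than headspace CO₂, which this organism refixes.

If iron postpones the linear phase, increase the dose until consumption accelerates right up to xylose exhaustion. The starting dose is borrowed from *Clostridium ljungdahlii* on fructose and may not suit your strain. If iron does nothing, try other trace nutrients one at a time, followed by tests of pH and acetate inhibition.

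Finally, remeasure the yield once the linear phase has gone, and give your model that value.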